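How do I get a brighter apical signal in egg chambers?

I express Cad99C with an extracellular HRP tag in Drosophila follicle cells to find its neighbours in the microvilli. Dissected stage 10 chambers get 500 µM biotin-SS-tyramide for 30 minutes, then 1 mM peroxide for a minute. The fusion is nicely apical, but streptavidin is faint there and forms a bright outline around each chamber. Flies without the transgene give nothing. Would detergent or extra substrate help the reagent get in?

Use less substrate. That outline is probably basement membrane labelled by your apical enzyme. The likely cause is that radicals saturate the targets beside Cad99C, then travel several micrometres to matrix rich in tyrosine and other reactive residues. Adding reagent would feed that process. Your control is dark because the outline needs HRP too.

Run 500, 50, 40, 20 and 10 µM with your timings and peroxide unchanged. Go all the way down, as a tenfold dilution may still mislabel. You could instead quench after 15 seconds.

Co-stain Cad99C and biotin, and image the full height of the epithelium. For each cell, measure the gap between peaks and calculate R = (apical intensity − background) / (matrix intensity − background). Keep a condition with overlapping peaks, high R and signal you can detect every time.

To check the outline's identity, treat labelled, fixed chambers with 0.05% collagenase for 30 minutes, which should remove it.

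These doses rest on limited imaging, so verify them before proteomics, and redo the series if you switch to whole ovaries or another compartment.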